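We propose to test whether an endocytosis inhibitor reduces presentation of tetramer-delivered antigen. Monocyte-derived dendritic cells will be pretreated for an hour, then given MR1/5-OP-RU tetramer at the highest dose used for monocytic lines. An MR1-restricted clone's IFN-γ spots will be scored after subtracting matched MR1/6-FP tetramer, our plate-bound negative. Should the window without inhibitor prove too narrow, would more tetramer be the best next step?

**Review**

The window is a difference between two treated groups, with nothing untreated to anchor either. Such a difference can be small because the comparator is active, even when the treatment works well. In worms, for instance, mirror-image glucose is fed as an inert osmotic control, yet it can mimic ordinary glucose and make a real response seem negligible.

Here the possible mimic is the 6-FP tetramer. With dendritic cells, 5-OP-RU tetramer reaches half its maximum at about 0.2–1 pM, so the proposed dose should already saturate. Adding more could raise only the control, narrowing the window further and persuading the authors to abandon a workable assay.

I recommend going down in dose. Plate-bound silence does not guarantee that MR1/6-FP stays negative with dendritic cells, where high concentrations can stimulate. The reason is unknown and the evidence is limited to one clone, so the authors should locate any upturn themselves. They should titrate both reagents to well below 0.1 pM, checking each dose against reagent-free wells containing both cell types. The inhibitor should then be tested where 5-OP-RU gives a clear, submaximal signal and 6-FP gives only background.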